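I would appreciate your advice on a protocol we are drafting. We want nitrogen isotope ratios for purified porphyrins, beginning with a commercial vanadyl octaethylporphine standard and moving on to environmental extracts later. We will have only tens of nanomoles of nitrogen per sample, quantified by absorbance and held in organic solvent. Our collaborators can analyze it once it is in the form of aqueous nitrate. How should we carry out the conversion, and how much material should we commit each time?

Most people would reach for a familiar persulfate recipe, expect it to struggle with an insoluble pigment, and compensate with irradiation or oversized aliquots. Attend to the base instead. At high alkalinity, persulfate alone turns nearly all of your standard's nitrogen into nitrate, so padding for a yield of one in ten would leave you with a tenfold excess. Milder recipes probably fail because decomposing persulfate eats into their small hydroxide reserve.

I would work with 0.5 M sodium hydroxide containing 0.05 M recrystallized potassium persulfate. Commit one mole of pigment for every four moles of nitrate required. Take it to dryness in combusted glass, cover it with about 1 mL of reagent, and autoclave it tightly capped, starting with 55 minutes at 120°C. Compare the nitrate, less a full procedural blank, with the nitrogen you put in. Treat any shortfall as a reason to verify the hydroxide first.

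The evidence is narrow and does not extend to environmental extracts. Give those six hours of ultraviolet light in dichloromethane before drying, and drop that step only when your own paired aliquots show the same recovery and δ15N without it.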